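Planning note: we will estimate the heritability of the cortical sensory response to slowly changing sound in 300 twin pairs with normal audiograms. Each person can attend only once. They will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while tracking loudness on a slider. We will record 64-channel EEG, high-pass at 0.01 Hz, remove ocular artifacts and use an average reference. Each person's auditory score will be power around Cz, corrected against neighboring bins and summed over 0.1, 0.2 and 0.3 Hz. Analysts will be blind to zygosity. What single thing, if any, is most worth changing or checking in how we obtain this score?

Your recording chain should preserve the response reasonably well. Insert earphones limit electrical pickup, the 0.01 Hz high-pass sits a decade below the fundamental, and each trial holds three whole cycles, putting all three target frequencies on exact bins. Sweat and electrode drift are strong in this range, and their steep spectrum makes neighbor correction imperfect, but they are mostly unrelated to stimulus phase and diminish when the thirty trials are averaged. Eye movements could follow the stimulus, though you already remove ocular artifacts.

The sound, however, also drives the participant's hand. Slider position follows the modulation at 0.1 Hz, speed peaks twice per cycle at 0.2 Hz, and uneven tracking adds further harmonics. Movement preparation, execution and somatosensory feedback produce slow potentials that are prominent around Cz. This activity therefore reaches the same electrodes and frequency bins as your auditory response. Because it is locked to the stimulus, it survives both averaging and neighbor correction, and neither ocular cleaning nor an average reference removes it.

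It then passes into the twin correlations. If identical twins are more alike in tracking style or motor potentials, you could obtain a convincing heritability estimate that is only partly auditory, however well the analysts are blinded. Regressing out the slider trace would not reliably rescue it, because good tracking is nearly collinear with the sound envelope, so you would remove sensory signal too. Source separation would be hard to validate without movement-free data, and with one visit per person you cannot collect those later.

The serious risk is that you would report motor heritability as sensory heritability, so the change to make is to obtain the score from trials without the slider. Run the thirty trials with participants listening, eyes fixated and hands still. If you need the loudness ratings, collect them in a separate block afterward, so that participants are not rehearsing the movement during the scored recording.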